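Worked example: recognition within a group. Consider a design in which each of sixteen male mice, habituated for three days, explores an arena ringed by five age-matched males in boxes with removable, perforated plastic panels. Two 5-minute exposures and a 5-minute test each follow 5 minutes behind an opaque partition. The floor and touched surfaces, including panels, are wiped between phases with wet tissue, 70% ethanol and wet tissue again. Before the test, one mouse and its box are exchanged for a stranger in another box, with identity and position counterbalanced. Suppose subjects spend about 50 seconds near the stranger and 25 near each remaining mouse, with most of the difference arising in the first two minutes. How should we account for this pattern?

Let's ask what distinguishes the stranger's position at test, besides who is sitting there. The subject could have marked the familiar panels with its nose and now prefer the unmarked one. For that to double investigation, a strong mark would have to survive water, ethanol and water again on the very surfaces we clean. Traces might persist in the perforations, but they would be competing with a live mouse's odor coming through those holes. That is an unlikely source of a 25-second difference.

What else does the cleaning do? Ethanol has an odor mice may avoid, and it can craze some plastics, while wet tissue leaves moisture and can spread scent. But the last wipe removes most of the ethanol, the remainder evaporates readily, and all the familiar panels and the floor get the same treatment. An unwiped replacement panel could differ slightly, so we should wipe that too, but such a faint cue should be minor. The opaque partition blocks sight while letting odor and sound through, which might give the subject an early hint of the stranger, but that is still social information.

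Then there is the exchange itself. The incoming box is a different object, and its occupant has just been moved and may be more active. Moving the mouse inside its box limits that disturbance, and a matching box offers little novelty to a habituated subject. These could contribute a few seconds, as a rough estimate, but probably not the whole effect. Lifting and replacing a familiar mouse's box would measure the handling contribution. Counterbalancing covers attractive individuals and favored positions.

We should therefore read this as social recognition memory. The subjects became familiar with the group, detected the newcomer and investigated it preferentially, with the difference fading after two minutes as it too became familiar. This shows discrimination of familiar from unfamiliar mice within a group, without requiring a separate identity memory for each of the five.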